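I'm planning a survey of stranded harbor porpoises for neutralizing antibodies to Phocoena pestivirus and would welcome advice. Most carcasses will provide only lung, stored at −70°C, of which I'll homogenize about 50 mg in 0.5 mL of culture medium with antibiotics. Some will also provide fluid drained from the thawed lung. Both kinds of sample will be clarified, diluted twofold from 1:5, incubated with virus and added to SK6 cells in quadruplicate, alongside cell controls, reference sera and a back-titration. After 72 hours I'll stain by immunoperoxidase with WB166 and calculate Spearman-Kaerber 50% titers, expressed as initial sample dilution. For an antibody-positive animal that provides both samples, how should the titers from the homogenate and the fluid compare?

Both samples get their antibody from the blood and interstitial fluid in the lung, but they enter your dilution series at different strengths. The drained fluid is essentially undiluted. The homogenate contains 50 mg of tissue in about 0.55 mL, so it has already been diluted roughly elevenfold. Expressing titers as initial sample dilution counts only the steps made from the clarified sample and leaves this out.

That is well beyond the usual twofold variation of a neutralization test. A homogenate tested at 1:5 represents about 1:55 of the lung, so an animal whose fluid titer is 1:320 might give around 1:30, while one at 1:20 would probably test negative. Since most carcasses supply only lung, this would lower your apparent seroprevalence.

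Record each tissue weight, correct for the preparation dilution, and report the detection limits separately. Correction cannot recover antibody below the limit, so use a more concentrated homogenate if the SK6 cells tolerate it. Your paired samples will give the actual conversion, which also depends on blood content, extraction efficiency and how much cell water escapes on thawing.

As you plan to calculate them, the homogenate titers should be roughly tenfold lower than the fluid titers, or about three to four twofold steps, with weakly positive animals detected only in the fluid.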